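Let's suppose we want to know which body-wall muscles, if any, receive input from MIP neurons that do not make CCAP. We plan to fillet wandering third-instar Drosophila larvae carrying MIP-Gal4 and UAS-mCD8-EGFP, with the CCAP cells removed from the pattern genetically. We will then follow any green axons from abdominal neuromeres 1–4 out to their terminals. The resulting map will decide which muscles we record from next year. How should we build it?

Your map depends above all on which Gal80 line goes into the cross, because a green terminal doesn't tell you which cell it came from.

Most people would reach for CCAP-Gal80. In these larvae, though, it leaves some MIP-Gal4-driven EGFP in the CCAP neurons of abdominal neuromeres 1–4. Any axon you traced from them would be credited to the wrong population, and you could spend next year on the wrong muscles. The leftover signal probably reflects Gal4 that is still active, although it could be reporter made before Gal80 built up. Either would mislead a tracer.

These cells are called CAMB neurons, for CCAP, allatostatin CC, MIP and bursicon. Gal80 lines made from the bursicon genes do suppress the reporter in them. Why the lines differ is unsettled, but you can use the difference.

First, combine MIP-Gal4 and the reporter with Burs-Gal80 or Pburs-Gal80. Raise larvae without Gal80 alongside them.

Second, dissect both groups at the wandering stage, keeping the nerve cord attached, and co-stain with anti-EGFP and anti-MIP. Image them with matching settings.

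Third, inspect the cell bodies before looking at any muscle. In each of the four neuromeres, the CAMB cells should be green in the control, but MIP-positive and EGFP-negative with Gal80. The neurons you mean to trace should still be green.

Fourth, look at neuromeres 8–9. The CCAP/MIP neurons there lack bursicon, so don't expect a bursicon line to cover them. If they remain labeled and their fibers confuse your tracing, the first thing to try is adding CCAP-Gal80 as well, an unproven combination that needs the same stain.

Finally, follow each remaining axon from its cell body to its ending. Choose your recording sites from the map you draw in the verified bursicon-Gal80 animals.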